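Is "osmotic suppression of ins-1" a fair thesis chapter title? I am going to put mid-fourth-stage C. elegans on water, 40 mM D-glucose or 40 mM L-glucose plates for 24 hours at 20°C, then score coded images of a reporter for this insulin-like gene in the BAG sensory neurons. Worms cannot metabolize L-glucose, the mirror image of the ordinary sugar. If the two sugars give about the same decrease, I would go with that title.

Accepted answer: That title would be wrong. Both glucoses do lower the BAG ins-1 reporter in worms after a day at 40 mM, but sorbitol, a sugar alcohol that adds the same osmolarity, does not. Being nonmetabolizable does not make L-glucose inert, and your three groups cannot reveal the difference. The two sugars might share a chemical reaction with proteins or might act by separate routes, but you can fix the design without knowing which.

Make four sets of plates together. Spread each 10 mL plate with 400 µL of water or of 1 M D-glucose, L-glucose or sorbitol. Dry for 24 hours, seed with E. coli OP50, and wait two nights at room temperature before adding your larvae.

Estimate how far each glucose lies from water and from sorbitol, with confidence intervals. Merely showing that sorbitol misses significance would be weak evidence. When L-glucose differs from both, report it as an active treatment, use sorbitol as the osmotic baseline, and take "osmotic" out of the title.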